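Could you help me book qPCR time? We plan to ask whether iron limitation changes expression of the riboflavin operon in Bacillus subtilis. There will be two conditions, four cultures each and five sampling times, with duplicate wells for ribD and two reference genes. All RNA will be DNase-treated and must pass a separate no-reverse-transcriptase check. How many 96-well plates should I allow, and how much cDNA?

Genomic DNA would be the standard concern, but your screening deals with it. Your plate count, though, rests on using one item as a proxy for a set. If the items respond unequally, even a generous schedule just documents the proxy. Sharing a promoter doesn't ensure equal responses, possibly because RNA can also be initiated, cut short or degraded at different places along an operon.

Here ribD is standing in for four other genes. Should it dip while they hold or rise, you would announce repression of the whole pathway, perhaps with no cDNA left to check. That is only a suspicion for your system, drawn from limited evidence in a cyanobacterium, but it affects the booking.

Budget for all five genes, because a ribD result describes only ribD until you've shown that the others follow it. Forty samples, seven assays and duplicate wells make 560 reactions. Allow seven plates, one per assay, leaving sixteen wells on each for standards and blanks. At 2 µL per well you need 28 µL of diluted cDNA per sample, so prepare about 50 µL to allow confirmation with second amplicons. Reserve culture at every harvest for riboflavin per cell, and plan to compare it with five separate expression curves.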